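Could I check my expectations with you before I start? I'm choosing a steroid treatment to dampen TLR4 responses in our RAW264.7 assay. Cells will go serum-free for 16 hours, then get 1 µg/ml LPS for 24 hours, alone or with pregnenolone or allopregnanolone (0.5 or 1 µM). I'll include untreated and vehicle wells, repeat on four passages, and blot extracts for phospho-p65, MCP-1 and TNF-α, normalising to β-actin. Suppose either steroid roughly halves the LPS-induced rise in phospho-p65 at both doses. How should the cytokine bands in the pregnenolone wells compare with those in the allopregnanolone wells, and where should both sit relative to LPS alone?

NF-κB drives both MCP-1 and TNF-α, so similar reductions in phospho-p65 should give similar reductions in the cytokines. Could pregnenolone be acting after conversion to allopregnanolone? That takes three enzymatic steps, and I'd expect little flux through them in macrophages. Even if some occurred, it wouldn't change your prediction or choice, since you're comparing what each added treatment does.

Extracts capture only the cytokine still associated with cells, so the reduction needn't be exactly half. I'd expect MCP-1 and TNF-α bands of about equal intensity with either steroid, with little difference between doses, weaker than LPS alone but stronger than untreated.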